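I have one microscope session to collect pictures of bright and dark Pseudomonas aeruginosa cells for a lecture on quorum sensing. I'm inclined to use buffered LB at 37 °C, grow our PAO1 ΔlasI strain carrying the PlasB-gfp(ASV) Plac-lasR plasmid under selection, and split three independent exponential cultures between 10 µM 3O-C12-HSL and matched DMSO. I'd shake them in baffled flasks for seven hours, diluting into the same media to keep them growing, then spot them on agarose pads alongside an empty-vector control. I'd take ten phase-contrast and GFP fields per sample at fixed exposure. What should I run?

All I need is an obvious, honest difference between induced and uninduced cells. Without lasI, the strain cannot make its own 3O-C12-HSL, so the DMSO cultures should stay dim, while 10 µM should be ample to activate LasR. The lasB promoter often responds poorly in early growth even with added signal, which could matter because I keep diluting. Does induction depend on any part that I haven't verified? The plasmid's Plac-lasR may add receptor, although an unrepressed promoter is not necessarily a strong one. My host lacks only lasI, however, so it still makes LasR from its own chromosome whatever Plac contributes. With that receptor, a multicopy reporter and seven hours at 10 µM, I expect visible induction even in growing cells, and a lecture picture does not need the maximum response.

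Buffering limits opening of the lactone ring, each dilution brings fresh signal, and baffled flasks supply oxygen for GFP maturation. The empty-vector cells will show autofluorescence, while phase contrast will prove that the dark fields contain bacteria.

I'll run it as planned, with three cultures split between signal and DMSO and ten paired fields per sample. Reporter brightness differs between labs, so I'll check an induced pad first to set the exposure, then hold that fixed for every sample.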